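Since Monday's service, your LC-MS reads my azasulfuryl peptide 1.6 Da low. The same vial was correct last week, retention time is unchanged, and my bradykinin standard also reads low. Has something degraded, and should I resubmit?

Degradation is very unlikely, and my best bet is that the mass calibration has been off since the service. Your retention time is unchanged, and an unrelated standard has moved in the same direction. Keep the vial in the freezer and hold off resubmitting until bradykinin reads correctly.

Send whoever runs the instrument the before and after spectra for both compounds, and ask them to infuse the calibrant. That takes minutes and is the quickest way to settle it. If those ions are off too, it needs recalibrating in your polarity, across your mass range and at your scan speed. They should also check that the method uses the current tune and calibration files, since an old or default file can get loaded during a service.

If the calibrant is correct, the next suspect is a changed processing setting, such as the assumed adduct or monoisotopic versus average mass. You can check this yourself from the raw spectrum. Bradykinin should show monoisotopic peaks at m/z 1060.57 for the singly charged ion, 530.79 for the doubly charged and 354.19 for the triply charged. If those are right but the reported mass is low, the processing method needs restoring. Compare raw m/z values for your peptide too, because an error of 0.8 on a doubly charged ion becomes 1.6 Da after deconvolution.

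Once the standard is back within tolerance, typically about 0.2 m/z on a quadrupole, rerun the same vial alongside it. There's no need to remake or repurify anything. If the calibration fails or drifts again, the engineer should come back, and you can use another instrument for anything urgent.

Don't simply add 1.6 Da to your results, as the error may vary across the mass range. It's also worth having everything run since Monday flagged, before someone throws away a good compound for having the wrong mass.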